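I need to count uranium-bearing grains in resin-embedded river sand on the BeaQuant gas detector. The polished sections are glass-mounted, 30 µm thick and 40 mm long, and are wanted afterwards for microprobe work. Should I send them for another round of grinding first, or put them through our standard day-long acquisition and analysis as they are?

Counting spots invites anything spot-shaped into the total, much as counting dark patches lets bacterial clumps without matrix pass as biofilm. The mimic that grinding would address is the air pocket, which probably discharges to give a weak hotspot. It travels with the sample and has no dependable spectral signature, betraying itself by climbing for hours to a plateau.

That problem needs a thick section, however, and almost vanishes below 100 µm. Mine are already at 30 µm, so more grinding would only cost real grains. I'll run them as they are, with the ordinary dust blow-off and the usual time plots to separate steady particles from fading dust or electronic signals.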